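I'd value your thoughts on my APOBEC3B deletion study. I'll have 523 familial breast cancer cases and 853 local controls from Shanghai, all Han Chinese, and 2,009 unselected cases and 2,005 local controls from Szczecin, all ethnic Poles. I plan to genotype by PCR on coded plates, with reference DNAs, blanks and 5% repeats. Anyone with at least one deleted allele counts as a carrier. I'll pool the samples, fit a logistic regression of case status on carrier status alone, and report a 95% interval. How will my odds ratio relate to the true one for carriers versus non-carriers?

Let's imagine that every genotype is correct and our answer is still wrong. Reference DNAs, blanks and repeats cannot see the pooling step, which can mislead us if the centres differ in both carrier frequency and case-to-control ratio.

Here they differ in both. Roughly 57% of Han Chinese carry this deletion, against roughly 12% of Poles. Shanghai supplies 21% of our cases but 30% of our controls, so we have enriched the controls for carriers.

How much does that matter? If the deletion does nothing, we expect about 21% carriers among pooled cases and 25% among pooled controls. That gives an odds ratio near 0.8, with an interval of roughly 0.70 to 0.90, so we would report significant protection that doesn't exist. A true odds ratio of 1.3 would appear as about 1.0.

Our pooled estimate will therefore be too low, by roughly 20 to 25%, and its interval will probably miss the truth. We should include centre in the regression or use a Mantel-Haenszel estimate. We should also show each centre separately, since Shanghai's familial cases may give a stronger association than Szczecin's unselected ones.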